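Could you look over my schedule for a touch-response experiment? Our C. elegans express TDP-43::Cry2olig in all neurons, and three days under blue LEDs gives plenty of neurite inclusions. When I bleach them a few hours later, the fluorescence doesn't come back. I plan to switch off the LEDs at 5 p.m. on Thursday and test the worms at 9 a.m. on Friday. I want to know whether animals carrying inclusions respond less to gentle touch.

Shift illumination so it ends on Friday morning. These inclusions can stay immobile through six dark hours yet dissolve at around twelve, eventually leaving mainly nuclear fluorescence. A short bleaching recording cannot detect such slow loss.

For now, finish testing within six hours and image siblings to confirm that inclusions remain. The twelve-hour estimate is rough and results differ between labs, so check your strain. Count inclusions in separate cohorts after 0, 1, 6, 12, 16 and 24 dark hours, subtract unilluminated counts, and test only while nearly all the initial excess remains.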